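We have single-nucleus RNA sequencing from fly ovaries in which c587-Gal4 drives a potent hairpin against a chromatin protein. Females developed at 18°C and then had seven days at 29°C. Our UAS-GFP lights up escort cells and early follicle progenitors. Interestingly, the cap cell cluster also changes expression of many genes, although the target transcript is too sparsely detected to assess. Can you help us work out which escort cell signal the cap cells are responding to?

First check whether the cap cells have lost the chromatin protein themselves. Expect c587 knockdown to reach them even after 18°C rearing, probably because Gal4 activity too low for visible GFP, or earlier larval activity, supplies enough hairpin. Stain ovaries from your exact schedule, identify cap cells by PZ1444, position and shape, and divide their background-subtracted signal by that of control cap cells. This effect is documented for few targets, so your stain decides. If the protein is reduced, the expression changes may need no escort cell signal at all.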